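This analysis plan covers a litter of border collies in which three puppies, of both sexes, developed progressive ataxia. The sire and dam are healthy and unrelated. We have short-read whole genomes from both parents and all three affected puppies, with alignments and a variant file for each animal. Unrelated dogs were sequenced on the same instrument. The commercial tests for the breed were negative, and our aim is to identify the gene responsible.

Candidates for compound heterozygosity will be defined from the puppies alone. Parental genotypes will then serve to rank and phase them. Demanding a sire-only and a dam-only variant at the outset would delete the causal gene, without warning, if either parent's allele went uncalled. Filling in blank genotypes would not fully protect us, since carriers can be reported as homozygous reference.

1. We will list all genes, whether or not they are linked to disease, in which the three puppies share two or more rare heterozygous coding or splice-region variants.

2. Each variant will be marked as called in the sire, the dam, both or neither.

3. Pairs with one allele from each parent will rank first. Pairs containing an unassigned allele will remain, because the same new mutation is very unlikely to arise independently in littermates. A missed call, an artifact or parental mosaicism is more plausible.

4. We will inspect all five alignments at every unassigned site, regardless of genotype quality, recording alternate reads, depth, strand balance and nearby indels. Homopolymers need particular care because slippage and ambiguous alignment disrupt calling. Parental reads resembling the puppies' will support inheritance, the same signal in unrelated dogs will suggest an artifact, and low coverage will leave the origin open.

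5. A pair will fail on inheritance only with read support, such as a healthy parent clearly carrying both alleles, assuming complete penetrance. One database homozygote beside a repeat will not exclude it.

6. Survivors will be Sanger sequenced throughout the family, and suspected splice effects will be tested in RNA.

We expect extra artifacts and pairs in cis. Since support for this approach comes from one human family, we will count well-supported unassigned variants inside and outside repeats and account for every gene that strict filtering would remove. Homozygous variants and deletions will be sought separately. Alleles missed in the puppies will remain undetected.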